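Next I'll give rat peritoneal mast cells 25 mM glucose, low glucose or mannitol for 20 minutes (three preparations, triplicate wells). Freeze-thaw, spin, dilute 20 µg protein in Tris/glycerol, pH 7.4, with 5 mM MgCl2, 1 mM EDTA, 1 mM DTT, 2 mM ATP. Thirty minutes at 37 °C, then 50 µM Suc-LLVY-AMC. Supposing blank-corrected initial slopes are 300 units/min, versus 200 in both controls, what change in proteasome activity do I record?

The slope rises by 100 units/min, or 50%, and the unchanged mannitol control argues against an osmotic cause. Calling that proteasome activity requires the proteasome to account for most of the cleavage, so what else here could cut Suc-LLVY-AMC?

Calpain should contribute little with EDTA present and no added calcium. However, rat peritoneal mast cells are packed with chymase, a chymotrypsin-like serine protease that cuts after tyrosine and is far more abundant in these cells than the proteasome. It works at pH 7.4, and nothing in this buffer reliably blocks it. Freeze-thawing ruptures the granules, and although much of the chymase may pellet with heparin, even a small fraction left in the supernatant could dominate the signal.

This contribution need not be equal across groups. Any glucose effect on degranulation or extraction would change the chymase in each 20 µg of protein. Even a constant contribution would distort the percentage, and an ordinary blank does not remove it.

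I'll split each extract and include roughly 1 µM epoxomicin or vehicle during the 30-minute preincubation, then compare the epoxomicin-sensitive slopes across the three preparations. If the resistant activity swamps that difference, I'll separate the proteasomes on a native gel before assaying them.

For now, I record a 50% increase in total Suc-LLVY-AMC hydrolysis, with the change in proteasome activity undetermined.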